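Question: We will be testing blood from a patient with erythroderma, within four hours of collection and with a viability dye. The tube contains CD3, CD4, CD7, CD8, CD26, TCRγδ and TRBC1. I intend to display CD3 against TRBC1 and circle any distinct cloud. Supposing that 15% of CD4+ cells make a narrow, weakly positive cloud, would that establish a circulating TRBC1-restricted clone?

Best answer: Dying cells are everyone's first explanation for odd staining, but fresh blood and a viability gate deal with that.

The weakness is that your evidence of sameness would come from the very axis on which you picked the cells. Any narrow slice of a distribution is homogeneous in the property used to slice it. Moreover, when only one member of a pair is stained, there is no second signal to tell you what weak positivity means.

Your circle would enclose cells with similar TRBC1 staining, and leave their TRBC2 status unseen. Spurious dim clouds are common under these conditions, among both CD4+ and CD8+ cells, and in patients without T-cell malignancy. Why they form is unknown. You could end up suggesting blood involvement by lymphoma in someone with a benign rash. Even a real clone might be mislabelled, since most TRBC1-dim mature neoplasms are actually TRBC2-restricted.

That result would therefore establish neither a clone nor its isoform. Report its size as a percentage of lymphocytes, and state that the pattern can be artefactual and is indeterminate for clonality. Next, stain both isoforms in one tube. Exclude γδ cells and gate by phenotype, for example on CD4+ cells lacking CD7 or CD26, collecting at least 200 events. Confirm that background T cells split cleanly in two, then divide TRBC2-positive by TRBC1-positive events in your gate. Below 0.18 indicates TRBC1 restriction, and above 5.7 indicates TRBC2 restriction.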